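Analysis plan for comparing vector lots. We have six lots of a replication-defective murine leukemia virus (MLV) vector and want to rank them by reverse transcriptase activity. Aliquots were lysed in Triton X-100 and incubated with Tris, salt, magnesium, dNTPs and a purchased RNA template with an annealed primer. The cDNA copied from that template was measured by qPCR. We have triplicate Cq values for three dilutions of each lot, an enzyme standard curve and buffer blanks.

Millimolar ribonucleotides matter when melittin-permeabilized MLV must copy its own genome inside the core, where dNTPs and the stabilizer inositol hexakisphosphate (IP6) alone give poor synthesis. Here, detergent has released the enzyme, and it copies an added template. That reaction needs neither ribonucleotides nor IP6, so the usual analysis applies.

We will check the blanks, fit Cq against the logarithm of standard activity, and convert the sample readings that fall within the linear range. We will then correct for dilution and rank the lots by mean activity per milliliter.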